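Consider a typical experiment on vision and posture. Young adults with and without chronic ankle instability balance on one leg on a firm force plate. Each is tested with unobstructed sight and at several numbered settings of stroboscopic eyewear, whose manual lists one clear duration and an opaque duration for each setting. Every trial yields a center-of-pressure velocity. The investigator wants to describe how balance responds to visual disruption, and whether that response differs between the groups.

Begin with what reaches the eye. The lens is clear for c seconds and opaque for b seconds, so one cycle lasts c + b. The occluded fraction is p = b / (c + b), and the flicker frequency is f = 1 / (c + b). Since 1 − p = c / (c + b), it follows that f = (1 − p) / c.

With c fixed, every rise in occlusion therefore forces a fall in frequency. Suppose, purely for illustration, that added sway equals Ap + Bf, with A and B positive. Substitution gives B/c + (A − B/c)p. The slope can be positive, zero or negative even though losing vision is harmful. Setting numbers thus cannot be assumed to rank disruption, and the procedure follows from this.

First, compute p and f for every setting, and enter settings as categories.

Second, state predictions. Expect healthy velocity to be roughly one and a half times baseline at 50% occlusion, with little change out to about 80%. With ankle instability, expect an equal or smaller rise at the slower setting, and a wider group gap at the faster. That reversal is tentative, and neither pattern should be assumed for milder occlusion, dynamic tasks or other populations.

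Third, if graded difficulty is needed, pilot the settings alongside eyes-open and eyes-closed stance. Separating the causes requires varying p and f independently, by choosing c = (1 − p) / f and b = p / f, or dimming without flicker.

Fourth, counterbalance order, because practice can make later settings look easier.

Fifth, prespecify total or mediolateral velocity and compute 100 × (condition − baseline) / baseline. Test the group-by-setting interaction before pooling, two-sided because either direction is possible.

Finally, inspect raw velocities, order effects and failed trials, since retries add practice and fatigue. Label settings low and high only if measured difficulty rises within each group.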